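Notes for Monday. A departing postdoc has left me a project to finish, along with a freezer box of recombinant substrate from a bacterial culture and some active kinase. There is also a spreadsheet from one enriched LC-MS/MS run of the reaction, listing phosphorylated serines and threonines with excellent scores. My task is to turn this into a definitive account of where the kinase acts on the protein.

What does the spreadsheet really establish? It shows that those phosphopeptides were detected. I'd like to assume that bacteria deliver a blank substrate, but host phosphorylation, a stray kinase or carryover could all contribute, and excellent scores wouldn't distinguish them. A sizeable share of the rows might turn up with no kinase at all. Other people's experience is mixed, and I can't borrow a list of suspect residues, so I have to look at this preparation.

First comes the part that matters most. From one batch, I'll make at least three incubations with ATP and kinase, and at least three with ATP alone. Background flickers in and out of detection, so a lone control could falsely reassure me. I'll add β-casein to everything, then use the same digestion, enrichment, instrument method and search throughout. The kinase-free samples go on the column first.

Next I'll build a table with a row per residue, pooling overlapping peptides, and count the appearances in each condition. A zero isn't conclusive, because a weak peak may simply have gone unidentified. I'll therefore pull peak areas from all the raw files, scale them to β-casein and see whether the kinase-to-control ratio stands clear of the replicate noise.

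Then I can sort the rows. Consistent presence with kinase and absence without it means kinase-dependent. A site in both groups that looks higher with kinase stays a candidate until the numbers confirm it. If nothing changes, I can't credit the kinase. The control columns stay in the final table.

For the key residues, I'll use radiolabelled ATP on wild type and alanine mutants, with each protein also incubated alone. Dead kinase will check for contaminating activity, and a tube lacking ATP will tell me whether the background was there beforehand.

Finally, I'll look for coverage gaps and probe them another way, perhaps by immunoblot. Ranking sites would need occupancies, and none of this shows what happens in cells.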